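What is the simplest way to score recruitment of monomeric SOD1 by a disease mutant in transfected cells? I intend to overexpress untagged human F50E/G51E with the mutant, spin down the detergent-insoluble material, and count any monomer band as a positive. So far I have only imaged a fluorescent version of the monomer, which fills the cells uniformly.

That rule can give positives with no disease mutant present. Untagged F50E/G51E folds nearly normally when purified, yet reaches roughly A4V-like insolubility when overexpressed in HEK293FT cells for 48 hours. Uniform fluorescence is misleading here because a protein can pellet without forming visible inclusions.

Start by fractionating cells expressing only your untagged monomer, under exactly your intended conditions. Compare its pellet-to-supernatant signal ratio with those of wild type and A4V. Your scoring requires a value near wild type. With a high value, the band alone tells you nothing about recruitment.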